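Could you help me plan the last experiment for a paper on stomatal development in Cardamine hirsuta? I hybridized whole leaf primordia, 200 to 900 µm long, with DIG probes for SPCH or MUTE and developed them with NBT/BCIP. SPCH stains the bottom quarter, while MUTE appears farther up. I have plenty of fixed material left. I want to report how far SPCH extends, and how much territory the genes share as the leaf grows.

Most people would first measure where the purple ends. However, that stain can miss scattered SPCH cells beyond the strong basal zone, making the domain too short and its overlap with MUTE too small. Remap both genes with tyramide-amplified fluorescence and confocal imaging. This change matters most, even if you keep one DIG probe per sample.

1. Hybridize as before, including sense controls. After the stringency washes, quench endogenous peroxidase with hydrogen peroxide and block.
2. Apply mouse anti-DIG, then peroxidase-conjugated goat anti-mouse, washing after each.
3. Develop with Alexa Fluor 488 tyramide. Starting from the kit's recommendations, adjust antibodies and timing so that sense controls stay blank.
4. To show both transcripts in one cell, hybridize DIG-SPCH and FITC-MUTE together. After the first development, inactivate the peroxidase, then use rabbit anti-FITC, peroxidase-conjugated goat anti-rabbit and Alexa Fluor 594 tyramide. Check inactivation with a control lacking the anti-rabbit conjugate, and swap labels before believing a negative.
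5. Clear for two days with 1% Calcofluor White in ClearSee, which contains 10% xylitol, 15% sodium deoxycholate and 25% urea (w/v).
6. Mount in ClearSee and collect stacks all the way to the tip, acquiring channels sequentially. Accept clustered granular dots within cell outlines, and confirm in orthogonal views that they are epidermal.
7. Divide each positive cell's distance from the base by primordium length, and plot this against primordium length. Repeat without any nondividing petiole. Examine at least a dozen primordia, since each may hold only a handful of double-positive cells.

Your boundary may hold up. The evidence for missed domains is qualitative and narrow, and it supplies no correction factor, so compare both stains on primordia of matching size. Keep your purple images as a survey, and take the reported limits from the fluorescent cells.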